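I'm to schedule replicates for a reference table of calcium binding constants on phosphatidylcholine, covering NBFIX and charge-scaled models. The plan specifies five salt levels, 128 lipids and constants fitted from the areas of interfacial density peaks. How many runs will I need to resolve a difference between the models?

First, what would I be replicating? A regional total, taken to mean attachment. Such totals include unattached neighbours, and repetition never removes them. It's like counting bacteria inside macrophages when the antibiotic has spared some outside: more wells only pin down the inflated number.

My spared bacteria are hydrated ions at headgroup depth. They'd raise the constants and shrink the contrast, so I could spend the allocation chasing a gap that is really large. On this lipid, NBFIX strongly suppresses direct contact even where the profiles look alike.

So I'll change the measurement before budgeting. In pilot runs, I'll count each ion within 0.325 nm of any phosphate or carbonyl oxygen once, divide by 128, and plot against measured bulk concentration. Once ions are repeatedly binding and unbinding, the scatter of those counts between runs will set my replicate number.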